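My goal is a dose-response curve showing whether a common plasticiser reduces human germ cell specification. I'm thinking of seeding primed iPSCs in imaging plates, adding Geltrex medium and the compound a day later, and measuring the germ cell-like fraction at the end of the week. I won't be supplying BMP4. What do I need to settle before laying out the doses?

I can't measure a reduction if my vehicle wells make none. Next-day overlays leave mostly epiblast-like or amniotic tissue at day 5, lacking germ cell-like cells, while 2-hour overlays produce them by day 3. I suspect timing, though readout day and ROCK inhibitor overlap vary too. First I'll try the complete early schedule without compound: 4% Geltrex from 2 hours, renewed daily, with Y-27632 for the first day. Sister wells get their overlay at 24 hours. Counts of TFAP2C/NANOG/SOX17 triple-positive cells on days 3 and 5 will choose my assay schedule.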